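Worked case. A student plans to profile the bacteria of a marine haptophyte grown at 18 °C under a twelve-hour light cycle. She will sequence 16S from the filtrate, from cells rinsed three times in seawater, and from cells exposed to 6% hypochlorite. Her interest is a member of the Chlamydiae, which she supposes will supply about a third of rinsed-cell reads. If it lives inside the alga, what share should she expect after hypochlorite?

Any prediction depends on treating a chemical wash as a clean division between outside and inside. If the division is clean, and an organism is wholly internal, its share rises as its competitors are destroyed. But chemicals may cross boundaries, and life cycles often do. In either event, an inhabitant can lose ground to whichever organisms withstand the wash better.

For this student, hypochlorite might reach bacterial DNA within the haptophyte. Chlamydiae also alternate between an internal replicating form and an extracellular infectious form, which might contribute most of the rinsed-cell reads. If she counts on enrichment, she may reject a correct hypothesis.

No particular share can be promised. In a dinoflagellate host, an intracellular chlamydia can decline from roughly a third of reads to under 5%, possibly for either reason. The evidence is narrow, and a haptophyte may behave differently, but she should be prepared for a steep fall. Since attached bacteria also decline, that fall would establish neither location.

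She should use enrichment in rinsed cells over filtrate to establish close association, quote the rinsed and bleached percentages, and state that location is unresolved. To resolve it, she should hybridize a taxon-specific fluorescent probe, include an antisense control, and examine many cells in orthogonal confocal sections.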